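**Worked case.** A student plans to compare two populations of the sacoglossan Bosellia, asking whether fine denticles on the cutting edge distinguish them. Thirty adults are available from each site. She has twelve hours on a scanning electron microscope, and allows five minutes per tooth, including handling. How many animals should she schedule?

The answer depends on how many repeated parts are needed to characterise one individual. If those parts differ, adding individuals at one part each never reveals the variation inside them.

Her time buys 144 teeth. Spread over sixty animals, that is about two each, so mixed animals could pass as smooth and the character appear more clear-cut than it is.

In the related Elysia, one radula can bear both states, with an old descending tooth denticulate and the active tooth smooth. The evidence is sparse and the cause unknown, so in Bosellia this is a possibility to test.

She should count the teeth first, then budget for every accessible, fully formed one in both limbs. At twenty per radula, three adults per site would take ten hours, leaving two for overviews and tilting. She should score by position and treat this as a pilot. Any mixed radula should be reported, and would mean that denticle presence alone cannot be trusted to separate the populations.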